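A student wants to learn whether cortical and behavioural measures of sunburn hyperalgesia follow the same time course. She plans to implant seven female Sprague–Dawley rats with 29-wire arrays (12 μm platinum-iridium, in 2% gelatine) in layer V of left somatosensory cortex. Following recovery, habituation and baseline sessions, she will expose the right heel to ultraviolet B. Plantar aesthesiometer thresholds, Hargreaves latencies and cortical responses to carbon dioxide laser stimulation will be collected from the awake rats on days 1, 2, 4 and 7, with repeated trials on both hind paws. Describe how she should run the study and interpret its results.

My first question is whether the implant could sensitise the paws. Twenty-nine 12 μm wires have a combined cross section of about 0.003 mm², against a hindlimb cortical area of roughly a few square millimetres. The gelatine dissolves quickly, and surgical pain subsides over days. To mimic sunburn, which might lower thresholds by roughly a third to a half, the implant would need to produce a large, heel-centred change coinciding with irradiation. That is unlikely after two or three weeks of recovery, and any stable offset is already in the baseline.

I also wonder about heat accumulating over repeated trials. Skin cools largely within seconds of a brief laser pulse, so shifting spots and waiting about 30 seconds should suffice, with several minutes between Hargreaves trials. Saturation matters more: a near-maximal cortical response would flatten the apparent peak. Moderate pulses avoid this, while withdrawal latencies falling from roughly 10 seconds to 5 remain well above their floor.

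Could movement masquerade as cortical sensitisation? Over roughly 15 cm, C-fibre signals at about 1 m/s need 150 ms or more, against tens of milliseconds for Aδ signals. Withdrawal can therefore overlap the late response, but video lets her compare trials with similar movement.

I would run the study as planned, with stable baselines, a non-blistering dose, fixed laser energy and behavioural testing before laser sessions. She should test the irradiated heel and adjacent skin separately. The left paw checks for general drift, although its cortical response is ipsilateral and needs its own baseline. I expect right-heel hyperalgesia to peak around days 1 to 2 and ease by day 7, with probably enhanced cortical responses. She should compare baseline-scaled curves within rats, especially laser against Hargreaves because both use heat. Different curves would indicate that the measures track different aspects of sensitisation, without establishing which better represents pain.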